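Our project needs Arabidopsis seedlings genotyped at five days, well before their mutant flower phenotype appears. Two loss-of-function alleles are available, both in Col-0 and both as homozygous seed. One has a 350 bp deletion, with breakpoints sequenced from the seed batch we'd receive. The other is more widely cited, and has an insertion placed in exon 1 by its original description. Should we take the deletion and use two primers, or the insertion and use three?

Ask how directly each lesion is tied to the seed you'll sow. Lines are often maintained by their appearance, which can stay true even when the molecular description is wrong. A test built on that description may then find a normal stretch of DNA in a real mutant.

Your insertion has only its original description behind it. If that were mistaken, homozygotes would retain the wild-type band. They would pass as heterozygotes if a junction also amplified, and as wild types otherwise, so you might conclude that no homozygotes germinate.

I have no evidence against this particular line, but Drosophila shows that the problem can arise. The ebony e^1 allele is listed as an exon 2 insertion, yet can give a wild-type-sized product across it. This is unexplained, and findings vary among labs. The validated substitute is e^11, which lacks about 500 bp and makes no detectable protein.

Take your deletion, too. Put primers outside both breakpoints, for example to give 800 and 450 bp, and confirm both bands in known heterozygous seedlings, because the shorter can dominate. If you later need the insertion, first amplify across its site in plants with mutant flowers, and reject that assay if a normal-sized band appears.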